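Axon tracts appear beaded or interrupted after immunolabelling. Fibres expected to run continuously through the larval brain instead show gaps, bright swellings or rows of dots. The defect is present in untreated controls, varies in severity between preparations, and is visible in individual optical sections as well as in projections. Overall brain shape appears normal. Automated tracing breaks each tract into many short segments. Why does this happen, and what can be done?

The likeliest cause is poor fixation, which lets axons bead and microtubules break down. Transfer larvae straight from brief anaesthesia into fresh, buffered 4% paraformaldehyde, and rock for 2 to 4 hours at room temperature. Avoid chilling beforehand, because cold depolymerises microtubules.

Next is excessive permeabilisation, which leaves ragged gaps. Halve or omit any proteinase K or trypsin treatment. If gaps occur mainly at depth, suspect poor antibody penetration and extend incubation to two or three days.

To distinguish these, split one clutch between old and fresh fixative, each with and without digestion. Include acetylated tubulin, since synaptic and vesicular markers are naturally punctate. If beading persists, try 2% trichloroacetic acid for three hours.

For existing stacks, trace manually or allow gap bridging, but don't interpret fragmentation as a phenotype.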